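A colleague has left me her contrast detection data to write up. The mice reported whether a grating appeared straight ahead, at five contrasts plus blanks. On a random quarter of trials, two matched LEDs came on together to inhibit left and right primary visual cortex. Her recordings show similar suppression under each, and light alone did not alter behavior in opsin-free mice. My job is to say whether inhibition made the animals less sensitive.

Could the manipulation have unbalanced the hemispheres? That worry arises when one side is silenced alone, which can favor "no" for contralateral stimuli and "yes" for ipsilateral ones. Labs disagree about this, so I would test for it in any one-sided experiment. Here both cortices were always suppressed together and equally, so the ordinary comparison with LED-off trials stands.

I will fit P(yes) = 1/(1 + exp(−(b0 + b1 × contrast))) for each mouse and condition, then report the change in sensitivity, b1, alongside bias, b0, and false alarms.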